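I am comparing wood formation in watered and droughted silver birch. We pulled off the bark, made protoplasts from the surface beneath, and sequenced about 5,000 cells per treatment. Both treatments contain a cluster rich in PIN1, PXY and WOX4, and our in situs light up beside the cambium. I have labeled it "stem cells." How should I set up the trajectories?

Test that label first. With most initials lost in the bark, those cells could be ray parenchyma, and rooting there would invert their lineage. Rays reach the cambium, so your in situs cannot exclude them.

Generate transcriptomes from laser-captured birch fibers, vessels and rays. Match clusters by both overall correlation and shared upregulated genes, then orient each treatment's trajectories toward the matched endpoints.

Birch may behave differently from poplar, and reports from other groups are inconsistent. See for yourself whether your "stem cells" express photosynthesis genes, as rays should.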